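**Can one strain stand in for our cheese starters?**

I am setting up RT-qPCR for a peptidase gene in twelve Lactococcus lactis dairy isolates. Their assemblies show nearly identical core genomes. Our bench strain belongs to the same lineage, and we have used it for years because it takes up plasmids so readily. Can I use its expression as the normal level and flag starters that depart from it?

**Best answer:** First find out why it transforms so well. It may lack a restriction-modification system that its relatives carry. These systems destroy incoming DNA, and their methylation can alter transcription. They often travel on mobile elements, so matching core genomes settle nothing.

Group B Streptococcus shows the risk. About nine in ten CC17 isolates carry SagCOH1II, which raises nanR transcription, while the easily transformed BM110 lacks it and is unusually low.

Compare intact restriction-modification genes across your assemblies. Where carriage differs, digest genomic DNA with an enzyme blocked by that methylation. Active carriers should resist cutting. Then look for the recognition motif just upstream of your peptidase gene.

Include a carrier and a noncarrier in every run, and compare normalized expression by carriage, with isolates as replicates. If only the noncarriers match your bench strain, your rule could be flagging perfectly ordinary starters.

Don't presume an effect, since methylation may raise, lower or leave expression unchanged. If all your strains share the same active systems, this concern disappears.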